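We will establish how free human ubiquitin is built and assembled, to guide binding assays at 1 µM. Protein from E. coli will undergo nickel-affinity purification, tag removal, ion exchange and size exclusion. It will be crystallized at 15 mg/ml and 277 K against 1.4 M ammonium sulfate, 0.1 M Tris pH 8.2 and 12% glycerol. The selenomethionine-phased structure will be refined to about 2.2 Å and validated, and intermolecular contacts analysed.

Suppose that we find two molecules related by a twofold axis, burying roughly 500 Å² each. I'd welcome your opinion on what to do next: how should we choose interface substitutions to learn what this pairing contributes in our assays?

Crystallization forces molecules into contact, and twofold relationships commonly arise from packing alone. Here, 15 mg/ml ubiquitin is about 1.8 mM, nearly two thousand times the assay concentration, and ammonium sulfate further favours association. Burying 500 Å² per molecule is within the ordinary range for lattice contacts. Refinement and validation can confirm the coordinates, but cannot establish that the pair exists in solution.

Free ubiquitin is a monomer in dilute solution and self-associates only weakly, in the millimolar range. Even assuming a dissociation constant of 1 mM, only roughly 0.2% of molecules would be paired at 1 µM.

I would therefore not design substitutions to test this pairing, because it should contribute essentially nothing to your assays. Such mutants could also mislead: changes near Leu8, Ile44 or Val70 can weaken partner binding directly, which might be mistaken for a dimer effect. Report the pair as a probable crystal contact and model the assays with monomeric ubiquitin. If you want confirmation, use sedimentation equilibrium or SEC-MALS in assay buffer.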